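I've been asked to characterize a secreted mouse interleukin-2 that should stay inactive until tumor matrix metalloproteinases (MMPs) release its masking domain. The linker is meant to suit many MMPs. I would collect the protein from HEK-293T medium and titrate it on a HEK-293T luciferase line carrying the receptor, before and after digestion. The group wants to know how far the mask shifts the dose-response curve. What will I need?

My whole answer rests on the undigested sample staying uncut. HEK-293T's own MMPs can switch a masked membrane glycoprotein almost fully on through a linker like ours. Mine is soluble, and findings vary between labs, so I need to test it directly. Otherwise a small shift could make me reject a sound mask.

I'll order unmasked cytokine and a length-matched 3C protease linker variant, and compare equal amounts at a dose below saturation. Leak will be (undigested − mock)/(unmasked − mock). Digestion must restore activity, or I may just have broken protein. I'll also tag the mask and blot digested and undigested samples for both tag and cytokine. Already-cut protein would point to the producers, while intact protein that leaks only with the MMP linker would point to the reporters.

Acceptable leak means I run the curves as planned, and a leaky 3C variant means redesigning the mask. If only the MMP variant leaks, I'll titrate marimastat, removing it before digestion. Should too much activity remain, I'll move production and readout into cells without MMP-2, -11, -15, -16 and -17.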